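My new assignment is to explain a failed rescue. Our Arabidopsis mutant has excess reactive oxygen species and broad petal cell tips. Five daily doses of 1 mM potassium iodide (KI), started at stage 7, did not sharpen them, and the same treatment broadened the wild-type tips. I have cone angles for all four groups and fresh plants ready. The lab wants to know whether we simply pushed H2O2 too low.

That explanation assumes KI changed only one thing. Yet mature petals dosed repeatedly with KI show more superoxide signal, so we may have traded one disturbance for another. Confirming low H2O2 would not distinguish these possibilities.

For both genotypes, I need mock, KI and 5 mM n-propyl gallate groups, the last as a low-superoxide control. At stage 14, half the petals get 10 µM CM-H2DCFDA for H2O2, followed by three washes, and half get 40 µM dihydroethidium (DHE) for superoxide. Each incubation lasts 30 minutes. KI petals will set the DHE gain and mock petals the other, with no adjustments between groups.

My readout is background-subtracted intensity in the central adaxial blade, divided by that genotype's mock value. Wild type should be brighter with DHE after KI, but labs disagree, so I will check both genotypes.

If DHE rises, I could titrate propyl gallate into KI until it matches mock, then remeasure the tips. That follow-up is untested, and I must avoid overshooting, because scavenging superoxide also broadens tips.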